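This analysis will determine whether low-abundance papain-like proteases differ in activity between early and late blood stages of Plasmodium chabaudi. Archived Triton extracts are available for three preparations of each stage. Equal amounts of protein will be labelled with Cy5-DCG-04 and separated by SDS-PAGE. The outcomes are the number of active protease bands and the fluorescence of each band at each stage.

Immediately before labelling, the probe will be hydrolysed to its free acid by a one-hour incubation in 10 mM NaOH and 10% DMSO. Simple dilution would leave the ethyl ester, whose off-target labelling can supply most bands in such extracts, inflating counts and concealing weak targets.

A band will qualify only if preincubation with 10 µM E-64 suppresses it. That control classifies background but cannot reduce it. Because support for hydrolysis is qualitative, one extract will first be tested with both forms, with and without inhibitor, to confirm that qualifying bands are retained.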